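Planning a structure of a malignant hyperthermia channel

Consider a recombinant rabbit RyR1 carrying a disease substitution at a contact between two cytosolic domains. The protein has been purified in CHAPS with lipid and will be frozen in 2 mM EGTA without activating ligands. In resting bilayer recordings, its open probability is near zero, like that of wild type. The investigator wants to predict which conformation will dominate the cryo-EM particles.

The tempting prediction is a closed channel, yet this mutant could be mostly open. The preparation can behave as an activator, even with lipid present. Wild type has enough closed-state stability to resist that push, whereas a mutant with weakened contacts may give way.

A useful prediction therefore requires a gentle push in the bilayer too. Record both proteins with 2 mM ATP at 40 nM free calcium. If the mutant opens far more, prepare for a predominantly open mutant alongside closed wild type.

Next, collect pilot datasets with identical detergent, buffer, grid support and processing. Assign classes by their inner helices and gate radius, since an intermediate cytosolic shell can sit above an open pore. Check that the samples rank alike by open fraction and by stimulated activity. The values need not agree, and particle fractions must not be reported as physiological open probabilities.

This behavior is not universal among disease mutants, and detergent is its probable rather than proven cause. The matched pilots show whether it applies to a new substitution.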